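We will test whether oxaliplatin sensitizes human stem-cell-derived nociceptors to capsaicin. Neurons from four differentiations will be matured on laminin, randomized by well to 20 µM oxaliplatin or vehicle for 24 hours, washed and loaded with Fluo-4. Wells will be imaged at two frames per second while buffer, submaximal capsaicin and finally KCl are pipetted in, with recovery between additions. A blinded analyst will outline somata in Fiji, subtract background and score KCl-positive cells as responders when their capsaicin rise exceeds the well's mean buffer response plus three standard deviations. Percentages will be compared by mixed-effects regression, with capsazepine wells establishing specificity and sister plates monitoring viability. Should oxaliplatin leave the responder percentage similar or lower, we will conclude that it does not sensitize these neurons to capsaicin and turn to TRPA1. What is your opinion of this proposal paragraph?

Fluo-4 reports a calcium rise whatever its cause, so I am considering what besides capsaicin could produce one here. Pipetting creates shear, and nociceptors can also fire spontaneously. The buffer addition captures both, which makes it look like a sensible basis for a threshold. However, it is measured after treatment, separately in each well, and oxaliplatin could plausibly increase both mechanical sensitivity and spontaneous activity.

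If it does, treated wells will have larger and more variable buffer responses. Because the cutoff adds three standard deviations, even a few active cells could raise it considerably. An identical capsaicin response would then pass in a vehicle well and fail in a treated well. Truly sensitized neurons could yield a similar or lower responder percentage, exactly what you would expect without sensitization. Neither the regression nor capsazepine would repair this, since one inherits the classifications and the other only establishes dependence on TRPV1.

I am less worried about cell loss, because sister plates monitor viability and KCl restricts scoring to excitable cells. A single capsaicin application avoids desensitization from repeated dosing, and giving KCl last keeps it from affecting that response. The submaximal dose also leaves room for an increase. Still, if most TRPV1-expressing cells already cross the threshold, sensitization would appear mainly as larger responses, which a percentage would miss. That matters because a negative result ends this line of work.

I would keep the experiment and make two changes to the paragraph. First, apply one threshold to both arms within each differentiation, derived from vehicle wells, and score the buffer additions against it too, so that extra background activity is not mistaken for capsaicin sensitivity. Second, turn to TRPA1 only if both responder percentage and response amplitude, compared with buffer, exclude a meaningful increase under this exposure. I cannot say whether oxaliplatin will alter the buffer response, but I am confident that the present rule risks hiding the effect you want to detect.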